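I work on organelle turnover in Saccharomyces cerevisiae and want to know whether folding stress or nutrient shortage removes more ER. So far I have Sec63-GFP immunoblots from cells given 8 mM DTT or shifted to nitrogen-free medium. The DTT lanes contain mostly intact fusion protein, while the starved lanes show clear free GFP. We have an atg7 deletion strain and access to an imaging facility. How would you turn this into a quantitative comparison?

I would measure how much ER arrives in the vacuole by imaging. At 8 mM, DTT blocks vacuolar protease activity in budding yeast, so your intact band may include plenty of delivered Sec63-GFP. Band ratios could therefore make the stronger treatment look like the weaker one.

Counting autophagosomes would also shortchange DTT. In this species it produces ER whorls that enter the vacuole directly, even without Atg1, Atg7, Atg8 or Atg16.

Here is the plan.

1. Add a vacuole lumen marker, such as mCherry-tagged carboxypeptidase Y, to your reporter strain.
2. Divide one culture into untreated, DTT and nitrogen-free portions. The usual starting point is 10 mM DTT for 12 hours, but include 8 mM to connect with your existing data. Collect all portions together.
3. Image with identical settings, outlining each cell and its vacuoles. The GFP will fluoresce whether or not it is still attached to Sec63.
4. Subtract background and divide vacuolar GFP fluorescence by whole-cell GFP fluorescence. Your delivery estimate is the treated ratio minus the untreated ratio.
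5. Treat that estimate cautiously, because it has not been validated and vacuolar pH affects brightness. You can check the order by looking for ER membranes inside vacuoles with thin-section electron microscopy.
6. Blot matched samples, including your *atg7Δ* strain. Starvation-induced turnover should need Atg7, but do not reject DTT-induced uptake because it continues in the mutant.
7. Rank the treatments by vacuolar delivery, and present cleavage as a separate measurement of processing.

If DTT delivers more ER while releasing less GFP, impaired breakdown is the likely reason. It will not necessarily come out ahead, so tie your conclusion to the doses and times you test. There is no established factor for converting your current blots into delivery values.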